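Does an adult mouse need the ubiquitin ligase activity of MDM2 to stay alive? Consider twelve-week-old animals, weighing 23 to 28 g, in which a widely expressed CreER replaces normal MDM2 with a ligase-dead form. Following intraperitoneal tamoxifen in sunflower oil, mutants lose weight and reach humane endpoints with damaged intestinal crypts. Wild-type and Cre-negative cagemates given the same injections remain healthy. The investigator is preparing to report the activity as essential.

Repeat the induction subcutaneously at matched doses before drawing that conclusion. A suitable course is 3 mg, then 2 mg daily for three days. When p53 is primed, oily tamoxifen in the abdomen can make a survivable genotype appear lethal. Controls miss this because they lack the sensitivity. Follow weight and gut histology, and verify comparable switching by allele-specific PCR and p53 accumulation. If equally recombined mutants now live, the deaths depended on delivery. Begin with a pilot, since supporting evidence is limited and the mechanism remains unproven.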